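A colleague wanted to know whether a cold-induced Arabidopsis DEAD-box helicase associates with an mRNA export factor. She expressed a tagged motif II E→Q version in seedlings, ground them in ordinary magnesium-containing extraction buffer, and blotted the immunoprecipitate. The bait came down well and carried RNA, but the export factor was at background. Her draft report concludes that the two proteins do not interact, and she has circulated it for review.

A co-immunoprecipitation blot records only partners that bind the chosen bait and stay attached. E→Q can impair that binding while retaining RNA, so her conclusion is premature.

She should repeat with wild-type bait, extracting and washing in 1 mM EDTA without magnesium or ATP to discourage turnover. Parallel samples need 5 mM magnesium acetate instead, with and without ATP or AMP-PNP, because nucleotide can either secure or dislodge a partner. Chelation is unproven for this plant enzyme, so she should select whichever buffer best enriches export factor, normalized to bait, over a tag-only control.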